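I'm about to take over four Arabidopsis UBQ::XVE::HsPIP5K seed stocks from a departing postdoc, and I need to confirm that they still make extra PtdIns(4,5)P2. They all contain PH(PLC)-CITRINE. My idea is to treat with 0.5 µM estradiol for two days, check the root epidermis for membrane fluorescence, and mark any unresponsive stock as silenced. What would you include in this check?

Include a lipid assay, because your test could mark four working stocks as silenced. In these plants, two days on that dose leaves PH(PLC)-CITRINE cytosolic in the roots while seedling PtdInsP is massively converted to PtdInsP2.

From each stock, take three estradiol-treated and three mock-treated replicates, with three six-day-old seedlings per replicate. Use the same induction schedule throughout. Give each of the 24 samples 10 µCi of ³²P-orthophosphate and allow about 20 hours for labeling. Then extract the lipids, separate them by thin-layer chromatography, and measure PtdInsP and PtdInsP2 with a phosphorimager. A working stock will show less PtdInsP and more PtdInsP2 than its mock control.

Should you also inherit versions carrying PH(FAPP1)-CITRINE, look at those roots. That sensor follows the substrate, PtdIns4P, and its disappearance from the plasma membrane after induction is useful qualitative backing.

Enter the chromatography results in your seed records, and keep every stock that shows the lipid shift.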